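Can equal settings give an unequal comparison? On a coarse electrode grid, complicated brain waves look too fast, probably because timing gradients in different directions cancel. A condition can therefore rank as faster merely by having more complicated waves.

In brain scans, smoothing confined by anatomy averages fewer image elements than ordinary smoothing of equal width. If the score penalises averaging, anatomy gets credit for a lighter touch. Both rankings can turn on a side property.

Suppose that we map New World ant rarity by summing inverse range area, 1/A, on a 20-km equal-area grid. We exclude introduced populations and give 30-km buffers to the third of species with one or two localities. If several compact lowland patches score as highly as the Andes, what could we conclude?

Here too, one rule covers unevenly described cases, and that unevenness can set the ranking. Sparse documentation raises rarity as complexity raises speed or light smoothing raises accuracy. Because lone records usually understate ranges, the patches might show only where someone collected. We couldn't yet call them endemism centers.

With true ranges unknown, we cannot match cases as imagers might. Instead, damp weights well beyond the buffer scale:

1. Keep all species and use 1/(A + c), provisionally with c = 60,000 km², about twenty buffers.
2. Repeat at 0, 5,000, 15,000, 30,000 and 120,000.
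3. Take the lowest c that largely clears collecting-site specks but retains well-documented small centers.
4. Report which patches depend on that choice.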